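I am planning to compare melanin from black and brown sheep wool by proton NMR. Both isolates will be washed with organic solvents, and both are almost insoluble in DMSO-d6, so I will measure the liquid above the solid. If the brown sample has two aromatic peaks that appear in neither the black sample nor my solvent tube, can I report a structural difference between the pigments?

That would show only that the two extracts differ. If hardly any solid dissolves, a trace of something readily soluble can supply the strongest peaks, and it would be absent from your solvent tube too.

Human brain neuromelanin can give first-extract peaks that vanish on re-extraction even after washing. Your wool pigments may or may not do so, and the peaks and timing could differ, so test both.

Spin each sample down, save the liquid and add the same volume of fresh DMSO-d6 to the same pellet. Repeat until you have three separate extracts per color, each stirred equally long. Record them identically with an internal standard. Also take a wool-free blank through the entire procedure and discount its signals.

Now follow your two peaks relative to the others. If they drop out, they come from separable material, which might still be a natural part of brown wool. If everything drops together, you are exhausting the soluble pool and should use diffusion NMR on the first extract. If they hold steady, report a persistent difference between the soluble fractions, without claiming covalent attachment.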